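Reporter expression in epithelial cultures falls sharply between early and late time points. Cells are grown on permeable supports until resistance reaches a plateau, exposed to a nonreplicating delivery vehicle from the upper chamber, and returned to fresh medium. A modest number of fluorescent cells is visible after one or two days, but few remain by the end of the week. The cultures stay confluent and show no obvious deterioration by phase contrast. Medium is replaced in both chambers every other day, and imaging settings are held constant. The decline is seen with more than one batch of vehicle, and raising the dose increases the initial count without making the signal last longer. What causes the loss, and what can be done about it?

The most likely cause is the normal decay of transient expression. A nonreplicating vehicle delivers a finite amount of template. If that is mRNA, most is gone within a few days, and ordinary GFP then fades with a half-life of about a day. A higher dose reaches more cells but barely changes that timing.

Loss of the positive cells comes next, since an epithelium can extrude them while staying confluent. With a DNA cargo, promoter silencing is also possible. Dilution by division matters mainly if the cultures still proliferate, which a resistance plateau does not exclude.

To distinguish these, image the same marked fields daily and examine the apical medium before changing it. Gradual dimming indicates decay or silencing, abrupt disappearance with fluorescent floaters suggests extrusion, and dimmer pairs indicate division. In primary cultures, floaters may also be unpolarized cells that sat on top all along, so if you find them, check early confocal side views to see whether positives start within the sheet. For DNA, persistent vector with falling transcript points to silencing.

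For decay, read out at 24 to 48 hours or redose every three days or so. Modified nucleosides help mRNA modestly, while circular or self-amplifying RNA can last longer. For extrusion, lower the dose and use modified, highly purified RNA. For silencing, replace CMV with EF1α or CAG.

If expression must last for weeks, transduce with lentivirus before seeding. If you only need a lasting record of delivery, deliver Cre to cells carrying a Cre-activated reporter.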